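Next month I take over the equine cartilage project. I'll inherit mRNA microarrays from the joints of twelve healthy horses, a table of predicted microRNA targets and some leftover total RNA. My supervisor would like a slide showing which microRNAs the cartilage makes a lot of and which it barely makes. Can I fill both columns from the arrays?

With only untreated tissue, I'd be comparing different sets of genes. In mouse tissue arrays, that works in one direction. Targets lowered relative to all predicted targets mark more abundant microRNAs on average, outside heart, yet microRNAs with raised targets aren't detectably scarcer than those with unshifted ones. Whether horses follow suit is unsettled. If they do, my "barely makes" column would have no basis.

I'll nominate active candidates from lowered TargetScan targets, then let RT-PCR on the leftover RNA decide what goes in either column.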